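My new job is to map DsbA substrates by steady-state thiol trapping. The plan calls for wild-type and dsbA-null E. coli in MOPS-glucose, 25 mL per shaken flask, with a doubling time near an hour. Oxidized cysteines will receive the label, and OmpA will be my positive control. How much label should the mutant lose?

I'll be seeing accumulated product, with no record of how it got there. If a detour exists, closing the main road may barely change the total. Golgi export behaves like that: without the sorting factor AP-1, cargo still departs on schedule through microtubule-dependent tubules.

My detour is probably oxidation by air. OmpA is known to form its disulfide without DsbA with a half-time of around five minutes, well inside one generation. So I expect only a moderate loss of label, and some other substrates may look unchanged and never reach my map.

Shaking both flasks alike won't stop me underestimating dependence. I need an oxygen-limited pair beside the aerated one, so I'll start both strains thinly in 15 mL screw-cap tubes, brim-full and sealed. I'll track growth in spares and quench in ice-cold TCA, 10% final, the moment I open them. Mutant OmpA should lose much more label there. If it doesn't, I'll check for trapped air, oxidants in the medium and oxidation during handling.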